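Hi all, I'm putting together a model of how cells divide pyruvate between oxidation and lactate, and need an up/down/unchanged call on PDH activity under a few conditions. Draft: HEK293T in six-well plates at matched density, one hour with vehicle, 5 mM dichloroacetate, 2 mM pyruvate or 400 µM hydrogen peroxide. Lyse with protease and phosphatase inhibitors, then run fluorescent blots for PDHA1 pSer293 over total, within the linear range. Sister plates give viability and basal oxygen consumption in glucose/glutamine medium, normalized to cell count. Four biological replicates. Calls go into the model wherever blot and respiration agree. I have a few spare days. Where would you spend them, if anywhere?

The blot registers the fraction of PDHA1 phosphorylated at one inhibitory site. To read that as PDH activity, the dephosphorylated enzyme must be catalytically intact and supplied with pyruvate, CoA and NAD+. Respiration registers oxygen consumed in burning all fuels, so it follows PDH only if the other fuels hold steady. Your inhibitors, linear detection and cell counts cover phosphate loss, saturation and unequal cell numbers, but establish neither of those links.

Dichloroacetate is the easiest case, since it inhibits the kinases and should leave a working enzyme. Pyruvate also inhibits them, although it changes substrate supply and redox balance too. Peroxide is the real difficulty. It can oxidize the kinases and lower phosphorylation while also damaging the lipoyl groups the complex needs, or restricting glycolytic pyruvate supply. The blot could then say up while flux goes down, in cells that are still viable at one hour, though labs have reported mixed results on whether peroxide has this effect.

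Requiring agreement with respiration gives only partial protection. Glutamine oxidation can fall as pyruvate oxidation rises, leaving oxygen consumption flat and making you discard a true effect. Peroxide can also alter respiration through aconitase or proton leak, so the readouts could agree for unrelated reasons. Neither follows the carbon your model is dividing.

I would spend the spare days on a short carbon-13 labeling experiment under all four conditions. Switch to uniformly labeled glucose near the end of the hour, keeping treatments present and labeling the added pyruvate in that arm. Sample at a few early times, before citrate labeling plateaus, and measure the amount of M+2 citrate formed relative to M+3 pyruvate enrichment, so that differences in precursor labeling do not pass for PDH changes. Where this agrees with the blot, enter the call. Where it disagrees, give the model the tracer result and treat the blot as a description of phosphorylation only.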